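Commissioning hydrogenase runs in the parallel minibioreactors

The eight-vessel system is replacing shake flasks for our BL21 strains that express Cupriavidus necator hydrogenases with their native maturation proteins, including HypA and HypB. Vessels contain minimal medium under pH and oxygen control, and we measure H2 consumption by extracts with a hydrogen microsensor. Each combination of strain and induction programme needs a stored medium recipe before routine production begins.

1. Assign seven vessels to 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. A shared default could undersupply one process and inhibit another.
2. Perform three runs, rotating positions while fixing induction and harvest, to separate dose effects from vessel effects.
3. Log biomass and divide blank-corrected H2 uptake in µmol/min by milligrams of protein. Good growth alone does not demonstrate active enzyme.
4. Store the smallest dose that attains maximal specific activity, since more brings no benefit. Soluble hydrogenase in M9 autoinduction usually needs just 1 µM, permease or not, and stalls or declines at 25–100 µM. IPTG-induced regulatory hydrogenase may climb until 100 µM, even alongside a permease.
5. Check the construct if the soluble enzyme needs unusually high doses. Extra nickel can partly mask missing HypA and HypB, although it does not supply the advantage of a permease.
6. Recheck whenever enzyme, medium or induction changes. Laboratories get differing optima for reasons not yet understood, so these figures may not transfer to our vessels.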